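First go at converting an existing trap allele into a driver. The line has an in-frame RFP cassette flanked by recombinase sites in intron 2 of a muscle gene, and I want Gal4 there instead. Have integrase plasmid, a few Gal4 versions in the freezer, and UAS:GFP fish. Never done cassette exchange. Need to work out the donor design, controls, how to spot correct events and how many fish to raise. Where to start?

Start by sequencing the allele to establish the sites, their orientation and the reading frame. I'm assuming phiC31 integrase and two attP sites. If they're loxP or FRT, you need Cre or Flp instead. Check whether the splice acceptor lies between them, because you must replace whatever the exchange removes.

I'd build a donor with attB sites matching that arrangement, flanking a splice acceptor, frame-adjusting bases, P2A, Gal4FF, a stop and a polyA signal. Gal4FF is well tolerated and should be plenty for a muscle gene, while KalTA4 is better if the RFP is faint. If you omit P2A and fuse Gal4 directly to the host protein, use Gal4-VP16, since Gal4FF can be too weak as a fusion. Either design truncates the host protein, so maintain heterozygotes. A lens marker on the backbone helps flag whole-plasmid integration.

Make capped integrase mRNA and inject one-cell embryos from a trap by UAS:GFP cross. Begin with about 25 pg of mRNA and 20 pg of clean circular donor, then titrate for survival. Include donor-only and uninjected controls, and compare noncarrier siblings given the full mix. Muscle readily expresses stray plasmid, so a few green fibers prove little. Look for more GFP in carriers given integrase, and confirm by junction PCR on pooled embryos before raising anything.

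Raise 60 to 100 injected carriers, favoring those with plenty of correctly placed GFP, and expect to screen 30 to 50 adults, as efficiency varies by locus. Cross them to UAS:GFP and examine 100 to 200 embryos each. You want GFP in the original pattern with RFP gone. Losing RFP without gaining GFP suggests a reversed cassette, which inverted sites allow about half the time, while keeping both suggests partial exchange or random insertion. Sequence both junctions, exclude backbone by PCR and keep two independent lines.

If pilots give no junction product, test the mRNA on an attP plasmid plus your donor. If the integrase works but the locus resists, use CRISPR to knock P2A-Gal4 into the RFP in frame.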